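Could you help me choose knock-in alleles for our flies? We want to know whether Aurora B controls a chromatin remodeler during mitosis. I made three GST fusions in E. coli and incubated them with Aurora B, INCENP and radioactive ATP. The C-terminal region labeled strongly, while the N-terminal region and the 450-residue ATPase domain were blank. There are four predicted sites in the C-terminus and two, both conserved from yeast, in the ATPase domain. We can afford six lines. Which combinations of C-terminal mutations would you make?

Hold the injections until you have retested the two ATPase sites, or all six lines could miss the residue that matters. A domain made in bacteria can fold badly and show no labeling even though a shorter piece of it is an efficient substrate. How often this happens is unknown, so check yours directly.

1. Cover each ATPase site with a fragment of about 200 residues and one of about 120 nested within it. Cut inside the domain, preferably in loops, leaving flanking residues around the site.
2. Record solubility and repeat the assay with INCENP, including kinase-dead, GST-only and no-substrate controls.
3. Keep the region if either length labels reproducibly and the signal depends on active kinase. Identify the residue by alanine substitution.
4. Look for that phosphate in protein from flies, since truncation can expose buried residues.

Then allocate your lines as alanine and glutamate pairs, covering conserved sites from every positive region. The C-terminus earns no priority by being bright, because flexible regions are simply easy to label. If both substitutions at an ATPase site abolish function, the cause could be either structural damage or a need for phosphorylation cycling.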